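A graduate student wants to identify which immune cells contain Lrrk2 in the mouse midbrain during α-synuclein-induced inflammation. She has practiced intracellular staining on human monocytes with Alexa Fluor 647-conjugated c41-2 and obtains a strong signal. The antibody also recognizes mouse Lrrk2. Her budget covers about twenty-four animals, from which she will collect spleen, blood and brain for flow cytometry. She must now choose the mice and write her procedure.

**1. Most people would start with wild types and knockouts. Why might that fail, and what should she order?**

Wild-type cells may hold too little Lrrk2 to rise above knockout background. In culture, mouse macrophages have around a fifth as much as their human counterparts, so her practice runs are a poor guide and a different clone may do no better. She should measure BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466), whose macrophages roughly match human levels. She also needs knockouts for every run and a few nontransgenic littermates.

**2. How should she make the measurement?**

She starts with spleen, staining surface markers, fixing, permeabilizing and titrating c41-2 to best distinguish transgenic from knockout live CD45-positive, CD11b-positive cells. Separation in transgenics alone puts endogenous protein below detection, while no separation at all calls for troubleshooting.

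Because uninflamed brain has few monocytes, she injects 10 µg of fibrils bilaterally into the midbrain, with saline controls. At 72 hours she collects blood, perfuses, and digests the midbrain in 1 mg/mL collagenase IV and 20 µg/mL DNase I for 35 minutes at 37°C. After excluding Ly6G-positive neutrophils, she splits CD11b-positive cells into CD45-low microglia and CD45-high infiltrates. She keeps both Ly6C subsets, since the negative one can be brightest. Within each tissue and population, specific signal equals the transgenic median minus the parallel knockout median.

**3. What can she conclude?**

She should expect signal in both infiltrating subsets and little in microglia or T cells, although a negative stain does not prove absence. Each animal's blood shows whether recruited cells have higher levels. The approach rests on thin evidence, so her spleen pilot should precede the full cohort. Her results describe overexpression, which may change cell behavior, and native levels would call for immunoblotting sorted or cultured cells.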